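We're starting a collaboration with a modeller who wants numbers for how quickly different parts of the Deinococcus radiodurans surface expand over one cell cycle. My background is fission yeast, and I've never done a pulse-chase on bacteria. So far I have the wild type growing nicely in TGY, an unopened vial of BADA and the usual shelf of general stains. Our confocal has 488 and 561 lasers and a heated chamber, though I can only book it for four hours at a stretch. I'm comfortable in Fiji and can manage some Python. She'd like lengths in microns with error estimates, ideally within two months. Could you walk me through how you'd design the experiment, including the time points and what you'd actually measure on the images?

I'd pulse with BADA and counterstain with Nile Red. A short pulse labels the outer wall but leaves septa essentially dark, so you can follow each region's expansion.

1. Label exponential cells with 30 µM BADA for 30 minutes, adding 15 µM Nile Red halfway.
2. Wash twice and mount an aliquot on 1.5% agarose in TGY. Take sequential 488 and 561 stacks, confirming septa are red only.
3. Chase the rest in liquid at 30 °C, sampling every 20 minutes and at one doubling, about 130 minutes. Two-laser time-lapse can arrest growth.
4. In newly separated pairs, trace one cell's green wall and red-only septum at midplane. After one doubling, trace green and red-only arcs around a whole daughter pair, where the old septum is now exposed. Measure new septa separately.
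5. Calculate rates from about 30 cells per time point in each of three cultures, reporting lengths and µm/min with standard errors across cultures.

Send her pilot measurements by week two to agree on region definitions.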